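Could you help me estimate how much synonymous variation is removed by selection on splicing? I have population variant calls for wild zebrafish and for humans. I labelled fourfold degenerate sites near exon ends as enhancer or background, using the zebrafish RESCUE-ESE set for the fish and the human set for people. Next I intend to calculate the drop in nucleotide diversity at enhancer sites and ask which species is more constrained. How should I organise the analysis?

Your fish labels come from the zebrafish hexamers, most of which are C-rich and A-poor and favour amino acids that are scarce near exon ends. Since fish boundary trends resemble ours, those labels could put real enhancers in the background class and make fish look less constrained. Settle the labels before estimating diversity.

1. Separate shared from species-specific hexamers, and compare their base composition with coding sequence and verified enhancers, which are often A-rich.

2. Trim internal exons to whole codons and halve them. At each end, regress amino acid frequency on distance over codons 2 to 34, splitting leucine, arginine and serine into twofold and fourfold blocks.

3. Count each group's codons in all hexamer frames. Calculate (observed − expected) / standard deviation from random sets drawn at genomic codon frequencies.

4. Rank-correlate these scores with the slopes. A positive value, despite similar slopes in both species, makes the list suspect.

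5. If so, relabel both species with the human set and, separately, the small shared set. Neither is established in fish, so repeat step 4 on them first.

Then estimate the diversity drop, report the suspect motifs separately, and distrust any species ranking that changes with the list.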